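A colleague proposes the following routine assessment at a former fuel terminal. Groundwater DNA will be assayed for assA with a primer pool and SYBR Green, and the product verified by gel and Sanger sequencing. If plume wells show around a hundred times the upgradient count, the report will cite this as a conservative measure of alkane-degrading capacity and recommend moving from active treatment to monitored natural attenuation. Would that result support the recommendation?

The detail that matters is the pairing of pooled assA primers with a dye that reports all double-stranded DNA. In fuel-contaminated groundwater, such an assay can give the right band and a matching Sanger read while most clusters from its reamplified product cannot be confirmed as assA, and many match unrelated genes. Similar lengths run together on a gel, and individually rare sequences don't show in a bulk read.

With clean blanks, the proposed result would show that assA is present. The recommendation, however, leans on its abundance and on the word "conservative". Missed variants do not make the count a lower bound when other products may be adding to it. Nor does the upgradient comparison settle the matter. Those wells are a useful baseline, but they may hold real assA and are not a specificity control.

I recommend adding these steps before the counts inform a treatment decision.

1. Retain the original qPCR products from a high-count plume well and an upgradient well, and clone them without further amplification.
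2. Sanger-sequence about 20 clones from each.
3. Compare the sequences with a general database at both DNA and protein level, checking which gene each strong hit represents.
4. Report the percentages of target, clearly unrelated and unmatched clones for each well.

Any existing amplicon data can provide a first estimate, to be confirmed by cloning because reamplification can shift proportions. Use read totals for this. Do not scale the counts down by the fraction of unconfirmed clusters, as a few abundant assA clusters could account for most of the product.

If most clones are target and the gel has no extra bands, large off-target inflation is unlikely, and the counts can join the other evidence for attenuation. If many are unrelated, the counts are probably inflated, and we should try redesigned primers and reassess specificity and coverage. For now, delete "conservative", specify apparent copies that may be inflated, and do not use them to justify ending treatment.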